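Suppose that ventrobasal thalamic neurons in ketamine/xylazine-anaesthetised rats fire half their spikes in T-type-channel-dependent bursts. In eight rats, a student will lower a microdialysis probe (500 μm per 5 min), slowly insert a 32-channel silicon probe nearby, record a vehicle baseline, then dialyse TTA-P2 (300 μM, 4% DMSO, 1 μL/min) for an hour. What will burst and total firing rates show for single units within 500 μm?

Consider what a relay neuron near your dialysis probe experiences. The probe takes about an hour to descend, displacing tissue gradually, and the silicon probe follows. Could injury or scarring silence the cell and imitate block? Cells right beside the tracks may die, but they will not supply your baseline units. Microglia respond within minutes, whereas an insulating scar takes days to weeks. To mimic the drug, injury would have to spare cells through baseline and then remove their bursts across hundreds of micrometres, which is unlikely. Stable waveforms in the remaining spikes will confirm that you still hold them.

Meanwhile, anaesthesia keeps the neuron periodically hyperpolarised, priming its T-type channels. Lightening anaesthesia could reduce bursting, but with steady maintenance this should be minor, and it would not favour cells near the probe.

The drug then arrives as a rising concentration. Even if membrane transfer and tissue dilution cut 300 μM a few hundredfold, the cell sees roughly 1 μM, well above the tens to hundreds of nanomolar needed for block. Diffusion over 500 μm should take roughly tens of minutes, allowing for tissue binding. Hyperpolarisations then stop triggering low-threshold calcium spikes, although sodium spikes remain possible.

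Expect bursts to fall to near zero within the hour, nearest units first. Total firing should also drop substantially, by roughly half as a first estimate. It may fall further, because some single spikes also depend on T-type current, and these hyperpolarised cells are unlikely to replace lost bursts with tonic firing.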